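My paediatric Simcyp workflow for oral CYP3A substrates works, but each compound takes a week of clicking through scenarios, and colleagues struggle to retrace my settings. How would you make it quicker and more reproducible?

I'd drive the runs from R using Certara's Simcyp package, with one locked template workspace and a scenario table. The table then becomes both your input and your record of settings.

- Give each scenario a row containing the compound, population, age range, dose, formulation, prandial state, hepatic and intestinal CYP3A ontogeny profiles, trial size and seed. Set the gut profile explicitly, because in v20 switching the liver from Salem to Upreti also switches gut CYP3A4 from maturing to flat. Check your version's pairings, and test alternatives when gut extraction is high, as the best curve is unsettled.
- Have the script reload the clean workspace for each row, so settings never carry over, then apply the changes, read them back and run.
- Keep scripts and tables in Git, and archive workspaces and outputs with the Simcyp version. Use renv to pin the R packages.
- Generate a Quarto report with profiles, predicted/observed ratios and every departure from the template, putting adult verification first.
- Debug with about 10 subjects, then run the full set overnight. Ten trials of 10 per age band is a reasonable start, or match the clinical study's size.

Begin by reproducing one finished compound with the same seed. That exposes forgotten manual settings and gives you a regression test for upgrades. Check early that your version lets you script the parameters you need, and save separate templates for any it doesn't.

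If colleagues don't use R, Simcyp's batch processing with consistently named workspaces and a shared settings sheet gets you much of the benefit. It's also the better choice if you only have a couple of compounds left.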